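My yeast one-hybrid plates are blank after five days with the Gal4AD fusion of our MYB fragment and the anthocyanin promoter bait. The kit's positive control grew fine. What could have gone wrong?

My best bet is that the MYB fragment cannot bind the promoter alone. It needs intact R2 and R3 repeats, and many anthocyanin MYBs also need a bHLH partner. First rule out failed transformation, though, since the kit control doesn't test your plasmid or bait strain.

Transform the bait strain with your prey and empty AD vector side by side. Plate each on medium selecting only for the plasmid and on a range of reporter selection strengths, then allow three to five days at 30 °C.

If neither grows on plasmid selection, check the dropout medium against your markers and make fresh competent cells. If only the empty vector grows, suspect your DNA prep or a toxic fusion, and try a fresh prep, then a weaker promoter.

If transformants grow but the reporter stays off, use the lowest aureobasidin A or 3-AT concentration that suppresses the empty vector. Confirm the reading frame, blot for the fusion, and check that the bait includes the MYB and neighbouring bHLH sites. Then try full-length MYB with and without its partner (your species' TT8 or GL3 equivalent), including a partner-only control.

Should that fail, try three tandem copies of the candidate element as bait, since distant sites activate poorly in yeast, or move to a dual-luciferase assay in Nicotiana benthamiana.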